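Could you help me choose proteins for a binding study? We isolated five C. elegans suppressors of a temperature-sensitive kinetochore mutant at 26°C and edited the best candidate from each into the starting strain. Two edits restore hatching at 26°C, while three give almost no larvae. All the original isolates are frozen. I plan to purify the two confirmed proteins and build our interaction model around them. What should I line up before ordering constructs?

Settle the protein list first, because those three negatives may belong in your model. Their isolates could have needed other variants to survive at 26°C. On its own, a real but moderate suppressor can improve kinetochore function and still leave nearly every embryo dead.

1. Thaw the three isolates and revert the candidate in each.
2. Lower the starting strain's temperature from 26°C in half-degree steps until some embryos hatch. Commit to that range before scoring the edits.
3. At every step, run the starting strain, edited lines, isolates and revertants together, with identical shift timing. Record hatched over laid for each mother. This matters most, since rescue hidden at 26°C may be plain at 25.5°C, though the gap cannot be predicted.
4. Add any protein whose edit improves on the starting strain in independent lines. If only reversion has an effect, keep the protein as a contributor that depends on background. Drop it only if both tests are negative.

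You can order constructs for the two confirmed proteins now, but hold off on the model until the list is complete.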